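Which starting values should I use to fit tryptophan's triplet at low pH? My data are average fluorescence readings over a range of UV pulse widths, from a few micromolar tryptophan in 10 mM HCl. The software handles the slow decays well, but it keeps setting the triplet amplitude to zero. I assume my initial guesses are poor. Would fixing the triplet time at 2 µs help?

Fixing it won't help, because the trouble most likely lies in your solvent. In plain HCl, tryptophan gets brighter from around half a microsecond to ten microseconds, just when triplet formation should be dimming it. A model containing only decays responds by shrinking the triplet to nothing. The explanation isn't proven, but excitation appears to drive protons off the carboxyl group, leaving a more fluorescent form that is slow to take them back.

Make a fresh sample with 0.477 g of HEPES per 50 mL, which is 40 mM, and bring it to pH 2 with HCl before topping up. It sounds like the wrong buffer for that pH, but its job is to shuttle protons quickly. Tris at 40 mM also works, although the support for it comes from lower irradiances.

To verify the cure, try several concentrations from zero to 40 mM at full power. Look for the highest ones to overlap, since losing the visible bump isn't enough. Then refit with the triplet parameters free and a fluorescence lifetime appropriate to pH 2.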